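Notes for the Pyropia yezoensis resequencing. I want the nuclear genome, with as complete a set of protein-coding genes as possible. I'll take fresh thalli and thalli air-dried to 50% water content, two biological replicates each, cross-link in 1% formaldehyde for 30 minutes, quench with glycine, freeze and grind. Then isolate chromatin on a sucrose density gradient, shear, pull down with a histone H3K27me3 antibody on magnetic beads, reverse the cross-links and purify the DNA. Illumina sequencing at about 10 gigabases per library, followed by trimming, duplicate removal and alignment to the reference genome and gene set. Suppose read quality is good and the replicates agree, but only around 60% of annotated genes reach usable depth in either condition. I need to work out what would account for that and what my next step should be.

Good read quality and agreement between replicates show that the procedure is reproducible, but neither can reveal a step that excludes the same DNA every time. Total sequence is unlikely to be limiting. Ten gigabases over a genome of roughly 100 Mb is about 100-fold coverage, and even losing half to contaminants and duplicates would leave ample depth if it were evenly spread.

The selective step is the antibody. H3K27me3 is a modification associated with repressed chromatin, and it occupies only part of the genome. Pulling it down enriches silent genes and repeats, while unmarked genes, including many housekeeping genes, appear mainly as background. The 60% that reach usable depth probably combine marked regions, their flanks and that background, so the figure does not mean that 60% of genes carry the mark. Drying would alter the mark at only some loci, leaving much the same gaps in both conditions.

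Looser chromatin at highly transcribed genes could also lower recovery. However, active genes retain most of their nucleosomes, with the strongest depletion at promoters and a few intensely expressed loci. Pushing 40% of genes below usable depth would require severe, widespread histone loss, which is implausible. Amplification bias in this GC-rich genome could add gaps, but is also a weaker explanation than deliberate selection for one mark.

The likeliest cause is therefore the H3K27me3 pull-down, and the poorly covered genes should not be read as absent from the strain. Deeper sequencing of these libraries would be an inefficient remedy. The next step is to repeat the pull-down with a modification-independent antibody against total H3, which still depletes bacterial and organellar DNA, or to sequence the gradient-purified input if it is clean enough. Beforehand, qPCR of a few missing genes in input and pull-down DNA can confirm the loss. With total H3, the great majority of the missing genes should reach usable depth.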